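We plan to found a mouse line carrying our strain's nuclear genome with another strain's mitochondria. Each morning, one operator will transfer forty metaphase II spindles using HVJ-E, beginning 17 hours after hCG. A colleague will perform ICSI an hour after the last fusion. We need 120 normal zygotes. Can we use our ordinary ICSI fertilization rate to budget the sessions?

Your estimate assumes that cells stay as they were while queued between procedures. Yet force and foreign material set off responses that continue after you put the dish away. Even tissue dissociated on ice for sequencing makes new stress transcripts, which are easily mistaken for its normal expression.

For you, the provocation is aspiration and fusion, and the response would be leaving metaphase arrest. Your ordinary rate could then overestimate yield, perhaps by 15 to 20 percentage points, and the shortfall might look like a problem with the new mitochondria.

Spindle transfer can activate mouse oocytes despite the use of HVJ-E, probably via calcium entry, so your handover gives meiosis time to restart without sperm. Try having both operators work together on small batches. One injects intact recipients away from the spindle. The other immediately gives them 5–10 minutes in 2.5 µM cytochalasin B, exchanges spindles, fuses promptly and washes thoroughly. Don't inject all forty in advance, since delayed transfer is untested.

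This can approach ordinary ICSI rates, but results vary between laboratories. Split your first sessions between the two orders, with ICSI-only controls, and budget from the better measured yield.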